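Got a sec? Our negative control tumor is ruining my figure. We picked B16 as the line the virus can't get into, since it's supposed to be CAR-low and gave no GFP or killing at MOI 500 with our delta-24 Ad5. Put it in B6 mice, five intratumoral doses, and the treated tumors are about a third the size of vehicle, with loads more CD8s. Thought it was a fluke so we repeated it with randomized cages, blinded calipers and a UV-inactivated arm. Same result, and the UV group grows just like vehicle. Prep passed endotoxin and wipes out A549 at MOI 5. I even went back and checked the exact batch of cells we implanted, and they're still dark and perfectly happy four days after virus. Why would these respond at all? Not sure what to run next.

This looks real, and my bet is that the virus does enter your B16. Infection can stall after early gene expression, giving no GFP or killing, yet still raise MHC I and CD80, which may help CD8s attack. The UV result suggests viral gene expression matters, although heavy UV also damages capsids.

- First, check this with your backbone. Blot for E1A at 24 and 48 hours at MOI 0, 10, 100 and 1,000, with A549 and an immediately washed control. Stain live cells for MHC I and CD80 at MOI 100 versus mock, without gating on GFP.
- Next, repeat treatment with CD8 depletion versus isotype, adding a TRP2 and adenoviral ELISpot to see what the T cells recognize.
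- If B16 lacks E1A, infected myeloid or stromal cells may be recruiting the CD8s. Run E1A flow 24 to 48 hours after one dose. Labeled B16 helps, and vehicle tumors control for autofluorescence. If tumor cells are positive, check whether CAR rises in vivo.

I'd present B16 as resistant to killing in vitro but responsive in vivo, with UV virus as your negative control. It could be your best panel.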